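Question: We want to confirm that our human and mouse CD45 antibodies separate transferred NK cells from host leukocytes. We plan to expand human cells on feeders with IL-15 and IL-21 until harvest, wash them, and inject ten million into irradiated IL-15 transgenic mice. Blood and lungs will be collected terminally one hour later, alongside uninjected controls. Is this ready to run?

Best answer: You are using cells straight out of strong stimulation, and earlier conditions often shape later behaviour. Warm-reared nematodes, for example, largely lack certain stress granules after a subsequent heat shock, possibly through acclimation. With NK cells, leftover activation probably explains the weight loss that can follow a day or two after transfer, so longer experiments call for two to four days of cytokine-free rest.

Your cells may well arrive activated and start releasing IFN-γ. To matter, though, that would have to change your readout or have time to make the mice ill. Activated human cells still carry human CD45, and your experiment ends at one hour. Go ahead with the usual harvest, include your normal viability dye and single-stain controls, and set the human gate against the uninjected mice.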